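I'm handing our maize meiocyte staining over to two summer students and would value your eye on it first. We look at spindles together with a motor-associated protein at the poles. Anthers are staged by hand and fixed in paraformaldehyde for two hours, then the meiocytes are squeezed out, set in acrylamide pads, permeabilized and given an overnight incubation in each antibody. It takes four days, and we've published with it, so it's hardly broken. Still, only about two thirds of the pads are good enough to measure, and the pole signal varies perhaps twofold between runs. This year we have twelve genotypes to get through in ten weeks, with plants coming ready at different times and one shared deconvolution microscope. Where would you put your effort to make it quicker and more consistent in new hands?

I'd keep the chemistry and put the effort into banking fixed material and making uniform pads.

1. Fix as plants come ready, using fresh paraformaldehyde, one buffer recipe and a timed interval from dissection. Store anthers in buffer at 4°C, checking early that pole signal survives a week or two.
2. Stage one anther per floret with acetocarmine and fix the other two, so fewer pads lack spindles.
3. Standardize pad volume, coverslips and spacers, and use fresh ammonium persulfate. Thickness affects both antibody penetration and imaging. Have students practice on wild type in week one and record why each rejected pad failed.
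4. Aliquot one lot of each antibody for the summer. Include wild type in every run and normalize pole intensity to it.
5. Run two overlapping batches weekly, spreading each genotype across runs and both students. Aim for at least three plants per genotype, with a spare pad each.
6. Book the microscope now, and find good cells on an ordinary fluorescence scope beforehand. Keep acquisition and deconvolution settings fixed, and measure blind.

The one shortcut I'd test is secondary antibody for three to four hours at room temperature, which could save a day. Compare it with overnight on sibling pads, and adopt it before data collection only if the deepest poles stain equally well.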